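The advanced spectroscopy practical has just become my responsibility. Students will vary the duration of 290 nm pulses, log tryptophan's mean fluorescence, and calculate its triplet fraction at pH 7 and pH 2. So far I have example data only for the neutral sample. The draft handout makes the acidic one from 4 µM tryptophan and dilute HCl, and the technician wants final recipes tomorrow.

I should specify 40 mM HEPES for both solutions, or 0.477 g per 50 mL, with pH adjusted before final dilution. Otherwise the acidic sample will brighten from about half a microsecond to ten microseconds, hiding the triplet the students are meant to measure. Slow proton exchange after excitation is the likely culprit, and HEPES apparently quickens it even at pH 2, far from where we normally use it. Before term, I'll try 0–40 mM at our highest laser setting to confirm that the hump disappears and the curves reach a stable shape.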